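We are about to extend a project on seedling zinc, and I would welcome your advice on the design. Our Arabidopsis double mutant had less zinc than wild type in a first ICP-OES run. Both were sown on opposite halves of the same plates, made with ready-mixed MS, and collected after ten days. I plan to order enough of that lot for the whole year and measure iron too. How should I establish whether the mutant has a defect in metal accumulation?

Before ordering, repeat the comparison on MS made from individual salts, with citrate added separately. Some ready-mixed MS carries about 50 µM citrate, although the standard recipe has none. This chelator can reduce seedling iron and leave a susceptible mutant with roughly half the control's zinc. Because genotypes respond differently, one lot and shared plates offer no protection.

1. Prepare the baseline at these final concentrations in mg/L.
   - Use NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and CaCl₂·2H₂O 440, dissolving the calcium on its own.
   - From 1000× stocks, add H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.
   - From a light-protected 100× stock, add FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3.

2. Confirm that your supplements are citrate-free. Divide each batch into 0, 50 and 100 µM citrate treatments, using 0, 0.5 and 1 mL of 100 mM stock per litre. Adjust all to pH 5.7 with KOH before adding agar and autoclaving.

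3. Include your premix as a fourth medium. Request its complete composition, including chelators and stabilisers, since ICP cannot identify citrate.

4. Grow both genotypes on all four. Collect at least three replicates of about 200 age-matched seedlings on day 10. Sample later too if possible, as older seedlings may differ without citrate.

5. Divide mutant by wild-type content for each metal on each medium, and test for a genotype-by-citrate interaction. If premix and baseline disagree, see whether matching the premix's citrate reproduces its result.

6. Publish the medium source and citrate level. An unchanged ratio suggests citrate is unimportant here. Call a gap that depends on citrate conditional, remembering that it may expose a real defect the baseline hides.

Support for this effect is limited, and it may not extend to your mutant or to soil. These plates will check your mutant directly.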